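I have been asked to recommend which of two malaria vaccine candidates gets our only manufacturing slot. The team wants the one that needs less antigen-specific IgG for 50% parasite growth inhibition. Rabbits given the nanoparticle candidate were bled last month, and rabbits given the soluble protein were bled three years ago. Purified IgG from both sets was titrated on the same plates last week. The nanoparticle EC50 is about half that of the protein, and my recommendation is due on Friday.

My recommendation rests on that ratio, and each candidate has a cohort to itself. Sharing plates controlled the measurement. However, identically vaccinated rabbit cohorts can differ two- to threefold in potency per microgram of specific IgG, enough to produce this whole advantage or conceal a larger one.

I will ask for one batch of rabbits, randomized among nanoparticle, protein and negative controls. They will be immunized together at one facility, with the protein's original regimen and equal intervals from last dose to bleed. I will fit one EC50 per animal and base the choice on the concurrent geometric mean ratio and its confidence interval.

Evidence for such shifts is thin, but the old samples let me look for one. If they fail to reproduce their original values, I suspect drift or storage damage. If they reproduce them yet differ from the fresh protein group, I suspect cohort or lot. They stay out of the ratio.

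On Friday I will call the present ranking exploratory and ask to hold the slot.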